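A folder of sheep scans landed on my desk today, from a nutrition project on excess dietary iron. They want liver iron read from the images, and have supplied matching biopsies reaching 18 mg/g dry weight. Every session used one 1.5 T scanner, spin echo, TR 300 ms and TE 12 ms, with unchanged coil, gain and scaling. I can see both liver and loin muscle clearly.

I should regress ln(biopsy iron) on plain mean liver intensity, S, and estimate iron as exp(a + b × S), using the fitted intercept and slope. With settings this steady, dividing by muscle cancels little and imports the muscle's scatter, especially at short TR and below about 34 mg/g. I would expect it to help only near TR 1200 ms, and barely. The evidence is slim and sheep need validating, so I will compare both versions on withheld animals, keeping liver alone unless the ratio predicts better.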